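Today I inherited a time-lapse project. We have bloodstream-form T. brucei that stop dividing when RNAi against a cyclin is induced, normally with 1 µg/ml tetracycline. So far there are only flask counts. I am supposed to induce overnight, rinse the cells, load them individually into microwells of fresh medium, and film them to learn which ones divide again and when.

Filming cannot distinguish permanent arrest from knockdown sustained by leftover inducer, and our usual dose may be hundreds of times more than necessary. I will switch to doxycycline, titrate above and below 300 pg/ml using tetracycline-free serum, and take the lowest dose matching full arrest in every repeat. Although potent, it can wash out sufficiently at such levels. Tetracycline sounds easier to remove, but needs roughly 2 ng/ml and reportedly varies more. Those figures rest on one VSG line, so my own growth curves must decide before I film anything.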